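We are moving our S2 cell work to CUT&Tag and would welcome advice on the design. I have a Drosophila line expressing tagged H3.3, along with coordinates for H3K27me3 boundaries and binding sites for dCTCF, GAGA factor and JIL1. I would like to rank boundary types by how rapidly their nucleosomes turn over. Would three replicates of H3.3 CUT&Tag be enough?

Pair the CUT&Tag with metabolic labeling of new histones in the same S2 line, and show nucleosome density next to both. Replicates will sharpen your estimate of H3.3 abundance, but abundance combines deposition with removal and cannot itself supply a rate.

With low-salt extraction in S2 cells, average H3.3 peaks just on the active side of dCTCF-bound boundaries and several other types, at a spot where labeling drops below the flanks. The mismatch is absent from classes marked mainly by JIL1, and the signals rise together at GAGA factor sites. An H3.3 ranking could therefore reward a class whose labeling dips. It isn't established that CUT&Tag behaves like low-salt extraction here, so check it as follows.

Assign boundaries to types using the proteins bound within 1 kb. For each type, overlay mean CUT&Tag, labeling and density across the boundary and both flanks. If H3.3 climbs without labeling, reject it as a turnover proxy for that type. Present the CUT&Tag peaks as enrichment, and compare the types by their labeling with density in view.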